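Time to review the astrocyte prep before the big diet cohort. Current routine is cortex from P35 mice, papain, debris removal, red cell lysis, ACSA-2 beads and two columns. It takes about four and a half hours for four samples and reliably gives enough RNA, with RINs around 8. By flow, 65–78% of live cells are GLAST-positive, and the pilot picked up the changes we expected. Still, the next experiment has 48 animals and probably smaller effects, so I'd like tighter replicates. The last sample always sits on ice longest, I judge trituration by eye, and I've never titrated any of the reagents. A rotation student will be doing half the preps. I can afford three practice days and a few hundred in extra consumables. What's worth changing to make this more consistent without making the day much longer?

Your prep works, so I'd concentrate on batching and handling, with one check on purity. The biggest gain is free: run twelve batches of four with diets balanced within each, and have each of you process equal numbers from every group. Randomize order, code the tubes, collect at the same time of day, and include batch in the analysis. Balance sex and spread cages across batches too.

Next, replace trituration by eye with a fixed routine. Standardize the dissection boundaries, volume, digestion time, tip and stroke count, for example ten slow strokes with a 1 mL tip, settling for a minute, collecting the supernatant, and ten more in fresh buffer. Accept a few leftover pieces, since chasing them damages cells. Hold dissected tissue cold, start all four digestions together, run the columns in parallel, and lyse immediately. Log each sample's time to lysis, and reserve single lots of papain and beads.

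I'd use the first practice day to split a pooled suspension across half, standard and double bead doses, comparing purity and astrocyte recovery. Keep the current dose unless another clearly wins, and leave the papain alone. On day two, have both of you process half of the same minced pool to expose handling differences. Day three should be the student's full rehearsal with the written protocol.

Spend the money on a viability dye and an O4 antibody, and stain the day one eluates. The GLAST epitope can be papain-sensitive, so some of your 65–78% spread may be staining variation. But in juvenile cortex, O4-positive oligodendrocyte lineage cells can persist through debris removal and both ACSA-2 columns, and uneven carryover could mask or mimic a small diet effect. If they're well above 5–10% of live cells, test anti-O4 bead depletion on part of day two's suspension, taking the flow-through and washes into ACSA-2 labeling. Myelin beads may miss cells with little myelin. Depletion adds roughly 45 minutes and costs cells and beads, so adopt it for all samples only if purity clearly improves and you still get enough RNA. If O4-positive cells are rare, skip it.

During the cohort, record yield, viability, purity and the O4-positive fraction for every sample, with exclusion criteria set beforehand. Freeze lysates at −80°C, then extract RNA and make libraries in balanced batches at the end, so the late samples don't acquire their own technical signature.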